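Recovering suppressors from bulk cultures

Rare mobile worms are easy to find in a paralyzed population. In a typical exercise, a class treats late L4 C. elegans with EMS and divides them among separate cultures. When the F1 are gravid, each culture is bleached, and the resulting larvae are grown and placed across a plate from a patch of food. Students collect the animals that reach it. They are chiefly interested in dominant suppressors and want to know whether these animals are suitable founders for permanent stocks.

These animals are suitable founders, and the schedule can stand. Late exposure causes trouble when the selected animals are themselves the F1. Because EMS damage may become a mutation only after embryonic divisions have begun, an F1 can apparently have suppressed muscles and an unmutated germline. Treating L2 parents is the remedy in that design.

The class, however, selected larvae obtained from gravid F1 adults. These are F2 animals, which received their mutations through an egg or sperm and carry them throughout the body. That holds for dominant and recessive alleles alike.

Continue in the ordinary way. Single several mobile worms from each positive culture, allow them to self-fertilize, and confirm that their offspring move. A heterozygous dominant suppressor gives about three-quarters mobile progeny, while a homozygote gives only mobile progeny. Retain one line per original culture, since its members may share a mutation. To establish dominance, cross to the unsuppressed background and score the heterozygous cross progeny. Finally, outcross each line and freeze it.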